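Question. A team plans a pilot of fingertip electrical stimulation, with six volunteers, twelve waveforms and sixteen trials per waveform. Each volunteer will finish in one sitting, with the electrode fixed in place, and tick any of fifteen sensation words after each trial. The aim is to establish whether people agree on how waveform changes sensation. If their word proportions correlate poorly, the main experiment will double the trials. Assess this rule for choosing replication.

Model answer. Variation from repositioning the electrode would be a common concern, but it stays fixed throughout a single sitting.

The rule treats all mismatch between observers as noise, although each observer interprets the categories independently. When people consistently record the same change under different categories, the mismatch is systematic, and repetition only estimates it more precisely.

Here, a waveform that increases "prickling" for one volunteer may increase "stinging" for another. Their word correlation can stay low however many trials are run, and subtracting word baselines leaves the increases in different columns. The team could double its workload and still wrongly conclude that people disagree.

Agreement should be calculated from distances between waveforms within each volunteer, and replication chosen from the reliability of those distances. For each person, tabulate proportions from perceived trials, run centred, unstandardised principal component analysis, and keep 95% of the variance. Calculate the 66 unique Euclidean distances, excluding the diagonal, and correlate them between people.

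Then divide each person's trials into random halves, correlate the two sets of distances, and estimate reliability as 2r/(1+r). Low reliability justifies more trials. High reliability with low agreement between people points to real differences, which more trials will not remove. If distances are both reliable and well correlated across people, sixteen trials suffice, however poorly the words match.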